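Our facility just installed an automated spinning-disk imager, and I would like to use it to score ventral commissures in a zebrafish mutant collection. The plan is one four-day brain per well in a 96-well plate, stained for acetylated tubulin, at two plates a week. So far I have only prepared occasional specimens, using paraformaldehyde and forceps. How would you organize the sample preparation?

**Best answer:** Change fixatives, or each plate will cost about eight hours of dissection. Fix anesthetized larvae overnight at 4°C in 2% trichloroacetic acid in PBST (phosphate-buffered saline plus 1% Triton X-100). Wash, then rock for 10–20 minutes in 1 mg/mL collagenase in phosphate-buffered saline. Once they start coming apart, or at 20 minutes, rinse repeatedly with PBST and swirl gently. The brains come out whole, ready to block and stain. Yields are unmeasured, so count yours in a small batch first. Tubulin labels well, but some antigens and bright-field detail suffer.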